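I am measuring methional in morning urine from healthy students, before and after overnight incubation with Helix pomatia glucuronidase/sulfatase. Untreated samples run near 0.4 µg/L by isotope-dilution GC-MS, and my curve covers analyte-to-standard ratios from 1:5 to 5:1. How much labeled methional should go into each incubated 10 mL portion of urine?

Most people would add 4 ng, reasoning that methional has no obvious conjugation site and should stay unchanged. However, treatment tends to raise it about elevenfold, which would overshoot your curve. Multiply untreated concentration by volume and by that rise: 0.4 ng/mL × 10 mL × 11 = 44 ng. Add this after incubation, and keep a separate spiking solution for untreated urine. The factor has limited support and donors vary widely, so test several students' samples first and adjust until analyte and standard are roughly equal.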